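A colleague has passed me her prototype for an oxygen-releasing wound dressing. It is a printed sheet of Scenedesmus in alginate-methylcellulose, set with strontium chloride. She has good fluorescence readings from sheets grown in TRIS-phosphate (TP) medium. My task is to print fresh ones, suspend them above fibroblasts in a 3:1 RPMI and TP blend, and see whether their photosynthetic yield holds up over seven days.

Ordinarily I would lift a gel out of its crosslinker and drop it into culture medium, but here that can doom the algae while leaving them green at first. Her sheets never faced that jump from strontium to RPMI.

As soon as crosslinking ends, I will sink each sheet in nitrate-based TP for five whole minutes, since rinsing alone achieves little. Only afterward will it meet the blend. The evidence comes from one strain used with insulin-secreting cells, so I will verify the benefit against unsoaked and TP-grown sheets through day seven.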